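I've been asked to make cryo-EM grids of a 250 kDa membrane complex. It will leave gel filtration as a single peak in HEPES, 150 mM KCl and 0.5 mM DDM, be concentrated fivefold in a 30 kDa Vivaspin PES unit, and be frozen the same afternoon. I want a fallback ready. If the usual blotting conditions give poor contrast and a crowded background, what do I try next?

Most people would think of decay in storage, but this sample will be only hours off the column. I am more interested in the filtration that lies between the last buffer of known composition and the measurement. A filter chosen to keep one component may also keep a self-assembling additive, and its nominal size limit doesn't say how much. Nobody has pinned down why.

Here the additive is DDM, and this unit should bring its free concentration to around 1.6 mM. Extra empty micelles could clutter the images. I might mistake them for fragments of the complex, or spend microscope sessions adjusting blot times.

By size alone I would dismiss a 50 kDa unit as no improvement, since the micelles weigh about 70 kDa. But that comparison doesn't predict retention. Dilute DDM passes essentially freely through 50 kDa Vivaspin PES, although it accumulates in 50 kDa Amicon cellulose much as it does in my present unit.

My fallback is therefore the 50 kDa PES device specifically, with the same starting DDM and the same fivefold reduction. I'll try it on buffer first, assaying feed, retentate and filtrate, which should all be near 0.5 mM. Since protein or fouling could increase retention, I'll also measure the real concentrate by proton NMR, using the 5.34 ppm signal against 1 mM DSS and allowing for bound DDM, before freezing more grids.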